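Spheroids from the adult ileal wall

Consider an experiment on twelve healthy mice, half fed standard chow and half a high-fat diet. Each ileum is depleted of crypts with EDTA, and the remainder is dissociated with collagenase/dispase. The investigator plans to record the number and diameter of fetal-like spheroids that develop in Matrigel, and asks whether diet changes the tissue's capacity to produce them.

Spheroid counts arise from a mixed digest in which the founding cells are thought to be quiescent. Whether they grow depends strongly on their first contact with the matrix. Immediate embedding leaves about two animals in three unproductive, a largely avoidable loss that is easily read as biological variation. Prior attachment to a gel surface makes success the norm.

The culture is therefore assembled in stages, with these starting volumes for 24-well plates.

1. Polymerise 150–200 µL Matrigel at 37°C.
2. Apply the washed cells in 250 µL liquid EGF/Noggin/R-spondin (ENR) medium, with no gel in the suspension.
3. Allow one hour for attachment at 37°C in 5% CO2.
4. Withdraw the medium and loose material, then set 100–150 µL Matrigel over the cells.
5. Supply 500 µL ENR containing 10 µM Y-27632, changing to basal medium after 48 hours.

Cysts appear at around six days. True spheroids keep expanding without mesenchyme or added growth factors. Independent confirmation of the yield advantage is limited, but plating one digest both ways checks it locally. If an animal fails, examine attachment before ordering more mice.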